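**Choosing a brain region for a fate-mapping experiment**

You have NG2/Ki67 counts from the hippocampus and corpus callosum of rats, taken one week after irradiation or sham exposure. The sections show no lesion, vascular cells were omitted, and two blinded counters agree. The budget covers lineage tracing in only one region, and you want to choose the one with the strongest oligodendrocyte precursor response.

**Likely problem:** Radiation also stimulates division of microglia, which can be branched and NG2+ in healthy-looking tissue. Both counters would include them, and unequal contamination could change your ranking.

**Action:** Before choosing, stain both groups for Ki67, NG2 and Iba1 together. Check the labeling around each Ki67+ nucleus in confocal stacks, and assign all Iba1+ cells to microglia or macrophages. Rank regions by the treated-to-sham density ratio of dividing, nonvascular NG2+/Iba1− cells. Contamination probably matters more in gray matter, but measure it in each region.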